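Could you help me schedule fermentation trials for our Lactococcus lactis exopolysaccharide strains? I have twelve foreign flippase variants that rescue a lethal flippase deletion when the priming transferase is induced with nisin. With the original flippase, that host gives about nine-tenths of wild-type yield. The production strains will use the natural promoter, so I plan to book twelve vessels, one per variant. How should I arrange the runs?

Your variants were picked for surviving nisin-driven pathway entry, and most might not survive native expression. The nine-tenths figure describes an efficient flippase, so it does not mean weak ones face only a tenth more work.

Before booking, put each variant at the native flippase locus in a strain with natural transferase control, keeping an inducible native flippase switched on elsewhere. Compare dilution plates with and without inducer for colony number and size. Where growth holds, delete the backup and confirm polymer production. Reserve vessels only for those strains.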